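NMR offers a quick way to confirm that a molecular shuttle has switched: when its ring reaches the new site, a methyl signal there shifts upfield. Yet a ring bearing a flexibly tethered porphyrin gives the opposite shift, probably because switching undoes a fold. The rule was only ever a description of undecorated rings.

Neuroscientists judge neural responses against normal fluorescence amplitudes. A faster calcium indicator can give peaks less than half as large, probably through missed peaks and reduced build-up, so old norms suggest disease in healthy animals. In each case, the standard stayed fixed while a property underlying it changed.

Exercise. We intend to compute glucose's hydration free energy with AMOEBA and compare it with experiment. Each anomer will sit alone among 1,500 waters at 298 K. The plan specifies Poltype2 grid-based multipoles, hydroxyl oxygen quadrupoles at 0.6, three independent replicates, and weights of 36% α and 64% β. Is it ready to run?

Solution. Ask which settings were calibrated on something other than the present subject, because those will reproduce the needs of that earlier subject. The anomer weights belong to glucose. The 0.6 belongs to small alcohols, just as the upfield shift belongs to bare rings and the amplitude norm to the slower indicator.

That tells us where to look, but the size of the error must be known separately. Reduced quadrupoles weaken hydrogen bonds at all five hydroxyls, giving about −20 kcal/mol against a widely used, if uncertain, −25.5. We might wrongly blame AMOEBA as a whole. Moving to 0.7 still leaves a gap of about 4.

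Unlike the imaging norm, this factor needs no newly fitted replacement. For dilute glucose, simply keep the oxygen quadrupoles at 100%, with no hydrogen scaling. The price is worse diffusion in concentrated solution, about fivefold too slow at 4 mol/kg, which this job can accept. Verify the final file against the gas-phase values, then run, expecting about −26 kcal/mol for β.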